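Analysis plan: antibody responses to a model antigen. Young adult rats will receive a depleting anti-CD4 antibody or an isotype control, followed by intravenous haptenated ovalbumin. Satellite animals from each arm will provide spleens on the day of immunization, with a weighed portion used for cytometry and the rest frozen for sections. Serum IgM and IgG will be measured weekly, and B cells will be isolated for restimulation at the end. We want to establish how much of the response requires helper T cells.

The treatment cannot be assumed to target only T cells. In rats, unlike mice, most splenic marginal zone (MZ) B cells carry CD4, nearly half at about T-cell levels. Anti-CD4 could remove half or more of them while sparing follicular B cells, so lower titers could reflect missing responders as well as missing help.

1. We will first stain untreated, unseparated splenocytes with the treatment antibody. MZ cells will be gated as CD45RA-positive and HIS57-bright, with follicular cells assessed separately. High CD1d will not define the subset, because macrophages and dendritic cells share it.

2. We will confirm B-cell staining with a second CD4 clone and an IgM-high, IgD-low gate, excluding CD11b/c-positive and OX-62-positive events.

3. In satellite animals, we will count MZ cells, follicular cells and CD4 T cells per spleen, requiring CD3 for the last group. For each population, the fraction remaining is the mean treated count divided by the mean control count. This is the decisive measurement, since MZ loss is predicted from staining and has not been measured directly.

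4. Sections will be co-stained for CD4 and IgM. In controls, CD4 will be attributed mainly to T cells in periarteriolar sheaths, B cells in marginal zones, and macrophages and monocytes in red pulp. Follicles should be largely negative.

5. B cells for restimulation will be isolated by removing CD3-positive and CD11b/c-positive cells, then sorting on CD45RA without a CD4 dump. Any depletion reagent that stains a wanted subset beforehand will be dropped. Recovery, calculated as absolute output divided by input, will be reported for each subset because overall purity conceals selective loss.

If the MZ fraction remaining falls well below the follicular fraction, we will report any titer change as following loss of both T cells and MZ B cells. We will not attribute it to T cells alone.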